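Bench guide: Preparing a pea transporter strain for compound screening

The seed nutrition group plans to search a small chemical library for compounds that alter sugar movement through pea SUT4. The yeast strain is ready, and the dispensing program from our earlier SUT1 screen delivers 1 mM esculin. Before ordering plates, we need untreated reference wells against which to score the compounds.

1. Pilot the strain at 8 mM esculin and pH 5. The inherited 1 mM can hide an active low-affinity transporter completely, leaving no signal for compounds to reduce.
2. Treat empty-vector yeast identically, because more dye can also raise background.
3. Require stronger inhibition by 20 mM sucrose than by glucose or sorbitol, which ties the signal to sucrose transport.
4. Confirm the separation on different days before screening. These settings derive from potato SUT4, and reports from other groups are inconsistent, so pea may need a different concentration.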